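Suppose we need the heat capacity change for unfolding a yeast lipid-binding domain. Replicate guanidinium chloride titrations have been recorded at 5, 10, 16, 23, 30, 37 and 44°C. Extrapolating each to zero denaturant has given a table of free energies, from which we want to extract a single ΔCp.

The natural first move is to fit the whole table. To see the risk, start with constant ΔCp and let Ts be the temperature of maximum stability, where ΔS vanishes. In kelvin,

ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts).

Therefore,

ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)].

Differentiating twice gives d²ΔG/dT² = −ΔCp/T. Thus ΔCp measures curvature, which depends heavily on the end points.

Each tabulated value, however, assumes that only two states exist. If that assumption fails on cooling, we record ΔG + δ(T). A positive δ lifts the cold end toward a plateau, reducing the curvature and hence ΔCp. Wild-type E. coli RNase H shows such a plateau below 15°C, though its mechanism and generality are unknown.

We must therefore find where δ is negligible. Fit the five warmest temperatures, then estimate δ at 5 and 10°C as observed minus predicted ΔG. Where δ systematically exceeds the combined measurement and prediction error, exclude and report those points, confirming that ΔCp settles with higher cutoffs. Otherwise, restore them for their leverage.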